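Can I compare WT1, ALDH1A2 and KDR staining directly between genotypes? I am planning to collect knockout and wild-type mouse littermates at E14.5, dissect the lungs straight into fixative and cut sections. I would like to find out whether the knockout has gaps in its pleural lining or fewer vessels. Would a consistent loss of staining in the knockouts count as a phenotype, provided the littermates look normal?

Yes, that is a sound comparison. These three markers become troublesome when E12.5 lungs are grown for six to eight days at an air-liquid interface in RPMI with serum. There, going by appearance alone, even control tissue fails to reproduce the in vivo patterns, so abnormal staining cannot be taken as a mutant defect.

Your lungs go straight into fixative at E14.5, and all three markers work as usual in that material. WT1 and ALDH1A2 should label the pleural lining, and KDR should label endothelium. Your wild-type littermates are the right reference.

Use several embryos of each genotype from more than one litter. Fix them for the same time, choose comparable section levels, and stain them together with a no-primary control. Keep the imaging settings constant and score without knowing the genotypes. As always, consult the nuclear stain to help distinguish missing cells from cells that have lost a marker. If the wild types stain normally and the knockouts reproducibly differ, report that difference as a phenotype.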